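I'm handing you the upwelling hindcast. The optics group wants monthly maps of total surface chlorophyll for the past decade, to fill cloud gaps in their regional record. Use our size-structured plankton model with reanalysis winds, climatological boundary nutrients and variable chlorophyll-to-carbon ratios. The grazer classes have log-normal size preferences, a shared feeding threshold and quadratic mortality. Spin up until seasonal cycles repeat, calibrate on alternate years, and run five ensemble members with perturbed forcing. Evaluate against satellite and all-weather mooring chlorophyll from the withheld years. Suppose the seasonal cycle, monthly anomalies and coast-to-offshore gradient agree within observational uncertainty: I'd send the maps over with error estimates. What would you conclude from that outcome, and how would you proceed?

Let's ask how a model with no useful skill could pass this evaluation. It might simply reproduce the average seasonal cycle and a green coastal strip. However, that would fail on monthly anomalies in the withheld years, and those agree. Alternate years share some ocean memory, but surface blooms respond to winds over days to weeks, so leakage from calibration is unlikely to explain the match.

Next we should consider what the observations respond to. Satellites measure water colour, which sediment and dissolved organic matter also affect, and they only see clear skies. A model tuned to them could be wrong under cloud, where cells adjust their pigment and where the maps will be used. Here the chlorophyll-to-carbon ratio can vary, and the all-weather moorings test those very conditions. Mooring fluorometers can suffer daytime quenching or fouling, but these errors are unlikely to mimic satellite errors across seasons, anomalies and distance offshore.

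Inside the model, the grazer preferences, shared threshold and quadratic mortality can strongly shape which size classes survive. We could therefore get the right total from the wrong community. That would matter if we were supplying size structure or export, but the optics group wants total surface chlorophyll, which is exactly what we tested.

Climatological boundary nutrients could miss unusual years, although a large effect should have appeared in the withheld anomalies, and we are filling gaps within the same decade. Likewise, five forcing perturbations cannot capture structural error alone, but the withheld comparisons already give us a direct measure of overall mismatch for the error estimates.

I would conclude, with fairly high confidence, that the hindcast is fit for filling monthly chlorophyll gaps in this region and period. The remaining risk of local error under persistent cloud far from moorings looks modest. We should go ahead as planned and send the maps with their error estimates.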